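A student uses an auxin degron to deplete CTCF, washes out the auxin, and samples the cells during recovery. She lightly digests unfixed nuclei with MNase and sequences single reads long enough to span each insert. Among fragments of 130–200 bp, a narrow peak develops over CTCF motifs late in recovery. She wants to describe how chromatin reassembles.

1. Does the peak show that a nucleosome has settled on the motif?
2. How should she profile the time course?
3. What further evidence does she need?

1. Calling it a nucleosome could mistake returning CTCF for histones. Occupied sites can yield fragments around 122–137 bp, overlapping her window.

2. She should follow those fragments separately and map the flanks with linker-bearing 162–188 bp fragments, skipping the 147 bp class. Findings differ among labs, so she should confirm the split by plotting length against motif distance in fully recovered cells.

3. She needs CTCF ChIP at each time point, plus H3 ChIP after light and stronger digestion. Central H3 that weakens with digestion would suggest fragile nucleosomes.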